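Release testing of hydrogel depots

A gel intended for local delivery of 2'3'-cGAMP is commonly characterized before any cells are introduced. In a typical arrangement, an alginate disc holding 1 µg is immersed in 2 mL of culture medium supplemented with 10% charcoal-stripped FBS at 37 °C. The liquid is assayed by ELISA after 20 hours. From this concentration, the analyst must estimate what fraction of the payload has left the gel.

Calculate the released fraction as concentration times volume, divided by the loaded mass, with no assumed decay correction. Although charcoal treatment is aimed at small molecules, the resulting serum may lack the cGAMP hydrolysis seen with untreated FBS. In this cell-free system, released nucleotide should therefore largely persist, approaching 500 ng/mL at full release. Borrowing a degradation rate from ordinary serum would greatly inflate the estimate. Support comes from a single commercial product, so incubate free cGAMP in the same medium alongside the discs and verify nearly complete recovery.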